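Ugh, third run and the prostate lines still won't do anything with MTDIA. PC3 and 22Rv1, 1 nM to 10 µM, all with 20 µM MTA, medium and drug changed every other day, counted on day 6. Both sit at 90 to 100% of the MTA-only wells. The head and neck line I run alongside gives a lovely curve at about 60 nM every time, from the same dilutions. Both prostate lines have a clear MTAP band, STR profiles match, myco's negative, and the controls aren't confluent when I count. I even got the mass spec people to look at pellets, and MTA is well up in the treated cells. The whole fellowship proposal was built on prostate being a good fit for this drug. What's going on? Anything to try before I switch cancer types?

My best bet is that six days is too short. Prostate lines can look untouched then, yet reach nanomolar IC50s by about day 12. Your head and neck line validates the dilutions but not the duration. MTA accumulation shows the drug is working, but cells may initially compensate, possibly by raising MTAP.

Run both lines for two to three weeks with 20 µM MTA, alone or with your MTDIA series. Keep your feeding schedule, count and reseed equal numbers every four days, and plot cumulative doublings. Extend the run if the IC50 is still falling. A 14-day colony assay also works.

The medium could also be buffering them, so add an arm with dialysed serum and reduced methionine (about 20 µM), with matched controls. Earlier inhibition there would point to nutrient rescue.

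If growth is unchanged at three weeks, try LNCaP or a combination with BENSpm, which increases polyamine turnover, before switching cancer types.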